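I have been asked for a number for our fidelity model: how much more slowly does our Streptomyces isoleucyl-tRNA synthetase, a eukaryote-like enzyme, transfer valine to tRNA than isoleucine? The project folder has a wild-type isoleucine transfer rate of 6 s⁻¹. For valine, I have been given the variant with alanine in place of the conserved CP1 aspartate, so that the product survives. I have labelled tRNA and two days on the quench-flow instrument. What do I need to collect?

I should measure both amino acids in the variant, and plan for it to be slower than wild type. The editing site is far from the synthetic site, but this substitution can still slow synthesis severalfold. If it slows transfer threefold, dividing the folder's isoleucine rate by my valine rate would give the model threefold discrimination even if there were none.

For this type of enzyme, my opening guess is one third of wild type, or 2 s⁻¹. The evidence for that factor is thin, so I can use it to choose times but never to correct a rate.

For each amino acid, I will do the following.

1. I will preform the enzyme-bound adenylate and mix it with limiting labelled tRNA.
2. The wild-type half-life is 0.693/6, or about 116 ms. I will quench a pilot at three half-lives, 350 ms, and an endpoint at about forty, 4.6 s.
3. After subtracting background, I will divide pilot product by endpoint product to get f. About 0.88 would match the wild-type rate, and 0.5 would mean threefold slower transfer.
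4. I will calculate k = −ln(1 − f)/t and sample at 0.25, 0.5, 1, 2 and 4 times the resulting half-life. At 2 s⁻¹, that means roughly 90, 170, 350, 690 and 1,400 ms.
5. I will fit y = y₀ + A(1 − exp(−kt)), confirm the plateau, and double the enzyme concentration. An unchanged k will exclude rate-limiting binding.

The modellers then get k(Ile)/k(Val), clearly labelled as a measurement on the variant. My new isoleucine rate, set beside the wild-type value under matching conditions, will tell them separately what the mutation itself costs.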